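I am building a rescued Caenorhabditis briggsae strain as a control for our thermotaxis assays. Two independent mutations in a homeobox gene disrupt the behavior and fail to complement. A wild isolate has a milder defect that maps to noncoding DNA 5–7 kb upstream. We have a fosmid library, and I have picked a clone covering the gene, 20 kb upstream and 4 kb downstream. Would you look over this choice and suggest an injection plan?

Choosing one clone that holds the gene and the mapped interval is customary, but mapping reveals only where strains differ. Essential elements that they share could lie much farther out, including beyond your short downstream flank.

Begin instead with overlapping fosmids that together extend roughly 25–40 kb on each side of the gene. They can recombine as the array forms. If the interval sits inside a neighboring gene, include that gene whole.

Inject about 10 ng/µL of each with a fluorescent marker. In parallel, make lines with each fosmid alone, a compact genomic fragment and the marker alone. Assay at least three independent lines per mixture, three times each.

If only the combination restores thermotaxis, trim each end in turn, and check that disrupting the homeobox gene abolishes rescue. If nothing works, widen the span or add complex genomic carrier DNA.

These distances come from a single C. elegans locus and are not known to be minimal, so let your trimming establish what C. briggsae needs.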